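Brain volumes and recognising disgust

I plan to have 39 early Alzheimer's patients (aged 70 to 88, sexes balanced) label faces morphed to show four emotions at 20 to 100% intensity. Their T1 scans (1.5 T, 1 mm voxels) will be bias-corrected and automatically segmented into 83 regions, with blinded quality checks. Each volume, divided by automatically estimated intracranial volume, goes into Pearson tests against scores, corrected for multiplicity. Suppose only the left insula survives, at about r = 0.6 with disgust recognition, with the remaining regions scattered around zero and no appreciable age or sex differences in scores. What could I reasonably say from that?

I first wonder whose brains the segmentation was built on. An 83-region scheme probably derives from atlases of healthy, fairly young adults, and transferring its labels relies on similar anatomy, narrow sulci and clear grey–white contrast. My patients have the same landmarks, but with wider Sylvian fissures and weaker contrast, so an insular label could take in cerebrospinal fluid or neighbouring tissue.

Could that manufacture r = 0.6? The error would have to account for a substantial share of volume variation and track disgust scores, while sparing neighbouring regions. The insula remains identifiable in early disease, 1 mm voxels are adequate for it, and blinded checks should catch gross failures. Random boundary errors would weaken the correlation, while errors driven by general atrophy should leave traces elsewhere. I consider this an unlikely explanation.

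I also wonder about the face task, which assumes intact perception and word comprehension. General dementia severity could lower both scores and volumes, but then I would expect hippocampal and temporal volumes to correlate too, probably with several emotions. They do not. Age and sex are poor candidates because they barely relate to the scores.

That leaves the size of the effect. With 39 patients, r = 0.6 gives a p value of roughly 0.00005, enough to survive even Bonferroni correction across 83 regions and four emotions. Its 95% interval is roughly 0.35 to 0.77, and selecting the strongest result probably flatters it somewhat.

I could reasonably say that, in these early Alzheimer's patients, a smaller left insula relative to head size is associated with poorer disgust recognition, consistent with the insula's recognised role in disgust processing. One scan would not establish causation or show that the smaller volumes reflect tissue loss. To claim specificity to the left side or to disgust, I would compare those correlations directly.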